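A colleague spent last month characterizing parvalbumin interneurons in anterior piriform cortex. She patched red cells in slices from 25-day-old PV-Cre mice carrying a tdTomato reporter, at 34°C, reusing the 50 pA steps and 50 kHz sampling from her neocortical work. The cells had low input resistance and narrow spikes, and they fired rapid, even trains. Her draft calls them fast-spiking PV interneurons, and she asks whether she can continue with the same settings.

Her description and settings are sound. Carrying a protocol between regions causes trouble when a transgene labels only a subset of a class and that subset changes with location. Unusually sparse or displaced labeling is the warning. G42, for example, marks fast-spiking cells in neocortex but high-resistance, adapting cells in piriform cortex.

She used PV-Cre, however, which is the appropriate broad label for this population. About 95% of the cells it labels in piriform cortex are PV-positive, and their physiology is close to that of neocortical fast-spiking cells. She can expect roughly 75 MΩ, 0.4 ms half-widths and maximum rates approaching 200 Hz, in keeping with what she describes.

At that resistance, a 50 pA step moves the membrane by just under 4 mV, which suits passive measurements. Her sampling gives about 20 points across a spike's half-width. She should continue with her usual checks of access resistance and bridge balance, and report the age and temperature alongside her measurements.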